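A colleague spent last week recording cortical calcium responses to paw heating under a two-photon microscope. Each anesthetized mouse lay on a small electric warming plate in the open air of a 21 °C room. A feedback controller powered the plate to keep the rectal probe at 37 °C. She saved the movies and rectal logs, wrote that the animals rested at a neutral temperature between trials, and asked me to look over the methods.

The logs cannot support the word "neutral." Her mice lost heat over most of the body, and the plate replaced the shortfall through the belly. Approximately:

contact temperature − core temperature = (heat loss − metabolic heat) / (contact area × conductance per unit area).

Cool air and a small plate both increase that difference. With floor heating alone, the interface can reach 44–47 °C while the back stays near 35 °C. Heat nociceptors start firing around 40–42 °C, so her baseline may have included continuous noxious input, which could inhibit paw responses. That effect on her signals is unproven, and the temperatures depend strongly on the rig.

She should reproduce her settings, wait for a stable rectal reading, and slide a thin calibrated probe between skin and plate over the element, at mid-trunk and at the front. Each site should be reported separately, alongside back, scalp and air readings. If any contact exceeds about 39 °C, she should enclose the mouse in air near 36 °C so the plate can run cooler, then measure again.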